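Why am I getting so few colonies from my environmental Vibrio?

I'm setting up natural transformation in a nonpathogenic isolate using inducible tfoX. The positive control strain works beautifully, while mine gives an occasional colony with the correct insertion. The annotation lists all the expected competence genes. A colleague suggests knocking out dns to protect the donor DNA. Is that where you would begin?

Add qstR directly downstream of tfoX on your inducible plasmid and test that first. TfoX gets around the need for chitin, but several uptake and integration genes also depend on QstR. An annotation cannot tell you whether your isolate makes enough, and protecting DNA won't switch those genes on. Don't drop tfoX, as qstR is nearly useless alone.

Run the new construct beside the old one and an empty vector, including your control strain and using equal amounts of strain-matched donor. Work out resistant colonies divided by viable cells for each replicate, and compare the logs. Occasional correct colonies make yours a good candidate. The gain could reach two orders of magnitude, although support for that is limited and it isn't known to beat a dns knockout. It is simply quicker to try.

If counts remain low, test dense cultures with a LuxR-responsive reporter. Weak fluorescence makes a luxO deletion worth considering, followed by growth checks. Otherwise, measure competence transcripts before and after induction. Pursue Dns if they rise normally, and consider another host if most stay flat.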